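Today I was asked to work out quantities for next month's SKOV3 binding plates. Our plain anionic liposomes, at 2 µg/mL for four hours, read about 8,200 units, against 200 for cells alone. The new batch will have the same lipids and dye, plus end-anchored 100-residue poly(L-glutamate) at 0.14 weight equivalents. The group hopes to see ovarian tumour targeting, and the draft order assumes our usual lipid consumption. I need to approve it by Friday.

The draft assumes that the polymer can't make binding worse. But 0.14 is close to the loading ceiling of about 0.15, where these chains probably form a watery brush that keeps liposomes off cells. I should pencil in a relative association of r = 0.1.

My predicted reading is background plus r times the net plain signal: 200 + 0.1 × (8,200 − 200) = 1,000. Getting back to 8,200 would take around 20 µg/mL, so I'll budget tenfold more lipid, plus a pilot.

That assumes linearity and borrows a figure from one ovarian line. Nor is it a rule for all grafts, since anchored hyaluronan can boost uptake in liver cancer cells rich in CD44. I need our own r.

I'll run plain liposomes at 2 µg/mL and grafted ones at 2, 6, 20 and 40, watching viability and wash background. After correcting for autofluorescence and brightness, I'll divide grafted by plain signal per dose in the linear range. Since the goal is targeting, I'll also propose adsorbing the polymer over poly(L-arginine), which might beat plain liposomes tenfold.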